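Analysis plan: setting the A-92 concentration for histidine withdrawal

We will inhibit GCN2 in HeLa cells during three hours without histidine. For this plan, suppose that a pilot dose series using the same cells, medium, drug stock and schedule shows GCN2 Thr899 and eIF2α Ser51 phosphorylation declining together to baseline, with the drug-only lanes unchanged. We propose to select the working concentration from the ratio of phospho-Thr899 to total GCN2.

The two sites lose their signal at the same doses in the supposed pilot, which makes Thr899 a sound guide here. It misleads when it lingers after the eIF2α response has gone, as it can with A-92 in UVC-treated U2OS cells, and so invites overdosing. That separation is not seen in every laboratory and needs a local check, which this pilot supplies under the intended conditions. We will therefore divide phospho-Thr899 by total GCN2 in each lane and adopt the lowest concentration that returns the ratio to its unstressed value.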